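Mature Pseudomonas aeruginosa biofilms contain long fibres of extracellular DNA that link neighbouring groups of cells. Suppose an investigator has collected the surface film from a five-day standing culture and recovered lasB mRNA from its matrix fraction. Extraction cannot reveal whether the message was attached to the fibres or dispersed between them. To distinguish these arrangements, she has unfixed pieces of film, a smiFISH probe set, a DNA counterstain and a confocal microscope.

Seeing RNA on a fibre requires sacrificing a little of the fibre. The transcript is complexed with DNA, probably through base pairing, and is largely unavailable to probes. Direct hybridisation therefore yields little signal even where RNA is plentiful.

The remedy is limited nuclease treatment before probing. Pieces of film are held for 30 minutes at 37°C in 0, 0.02, 0.05 or 0.1 mg/mL RNase-free DNase I, using Tris buffer supplied with magnesium and calcium. They are then rinsed, equilibrated, hybridised overnight and counterstained. A severalfold gain in brightness can be expected around 0.05–0.1 mg/mL. Fibres begin to fragment near the top of that range, so the working dose is the least that produces clear labelling along continuous fibres.

The enzyme-free piece serves as the structural reference. Specificity controls, including scrambled probes and a lasB knockout, must undergo the working digestion, as must any samples being compared. The resulting image represents only the RNA made accessible. Experience extends to few transcripts and little strain diversity, so each new growth system or enzyme batch needs its own dose series.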